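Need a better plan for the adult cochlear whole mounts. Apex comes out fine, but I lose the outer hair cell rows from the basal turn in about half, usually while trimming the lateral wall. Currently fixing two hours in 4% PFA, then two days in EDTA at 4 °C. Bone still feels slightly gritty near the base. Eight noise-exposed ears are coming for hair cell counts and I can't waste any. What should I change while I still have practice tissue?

That grittiness suggests the base is still calcified, so trimming pulls on the basilar membrane and tears off the outer rows. Keep your fixation, but open the round and oval windows and a small apical hole, and gently flush fixative through. Then use 10% EDTA, pH 7.4, at room temperature, rotating in at least 10 ml per ear with daily changes. For mice, allow two to three days, continuing until the base dents without any crunch.

Separate the turns first, and cut the base into two or three short arcs that lie flat. Under PBS, hold the modiolar side and press a fresh blade straight down through the lateral wall, without pulling. Leave a rim of spiral ligament through staining, then trim only what obscures the cells or prevents flat mounting.

On practice animals, compare old and new decalcification between ears. If soft tissue still tears, leave the wall on, mount with a spacer and take deeper confocal stacks.

Aim for four or five intact bases in a row before starting, holding the fixed experimental ears in PBS with azide at 4 °C. Photograph pieces in order for frequency mapping, and add phalloidin to myosin VIIa. Noise loss leaves supporting cell scars or flat epithelium, whereas dissection leaves torn edges that you should mark as unscorable.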